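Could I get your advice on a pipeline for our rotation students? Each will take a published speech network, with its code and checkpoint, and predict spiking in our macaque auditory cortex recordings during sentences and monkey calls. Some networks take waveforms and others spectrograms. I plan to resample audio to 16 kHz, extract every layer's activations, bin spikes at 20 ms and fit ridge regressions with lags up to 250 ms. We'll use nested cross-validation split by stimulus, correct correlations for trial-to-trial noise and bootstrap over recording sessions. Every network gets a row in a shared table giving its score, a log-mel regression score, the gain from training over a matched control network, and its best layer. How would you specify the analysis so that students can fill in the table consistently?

A ridge score rises whenever features carry linearly usable information about firing, whether or not learning put it there. Splitting by stimulus limits leakage, and noise correction addresses unequal reliability. Resampling removes frequencies above 8 kHz, which may matter for calls, but it handicaps every model alike provided the log-mel baseline uses the same audio. Bidirectional networks can see future sound, which limits mechanistic claims without invalidating a table of predictions.

What would I see if training contributed nothing? Random filters and nonlinearities still carry envelope and spectral information, so an untrained network could predict well and even beat log-mel regression. A spectrogram network also receives a useful frequency analysis for free, whereas a waveform network must largely learn one. Each therefore needs its own untrained counterpart, and a larger gain need not mean a better model.

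The danger is that students will construct that counterpart differently. Scrambling everything in a checkpoint could destroy fixed Fourier or mel filters, crediting training with their contribution. Resetting only familiar layer types could leave learned waveform filters intact, understating the gain. Keeping trained normalisation statistics alongside random weights could flatten or inflate activations. Even a fresh network can lose stimulus variation with depth, producing an impressive gain merely because its control is numerically dead.

I would keep your pipeline with two specifications. First, define the control as the same architecture freshly built from its published initialisation code over a shared set of seeds, preserving fixed preprocessing and loading nothing learned. It should pass through the identical regression, with trained and control networks each choosing their best layer in the inner folds, and gain defined as their held-out score difference. Second, require students to confirm that control activations remain finite and vary with the stimulus at every layer before entering a gain. I am confident that an unspecified control risks making that column inconsistent, though the size of the distortion will depend on the networks.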